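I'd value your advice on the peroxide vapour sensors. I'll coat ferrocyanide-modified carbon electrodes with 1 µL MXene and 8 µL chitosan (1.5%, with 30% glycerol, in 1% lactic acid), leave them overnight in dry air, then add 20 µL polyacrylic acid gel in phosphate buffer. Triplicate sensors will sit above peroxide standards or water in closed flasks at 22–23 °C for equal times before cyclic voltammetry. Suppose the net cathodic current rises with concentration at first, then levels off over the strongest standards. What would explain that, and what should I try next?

I start from the usual mediated peroxide electrode, which gives a proportional response because an applied potential continually regenerates its mediator. Here, nothing does so during exposure. Each peroxide molecule oxidises two ferrocyanides, and voltammetry later reads the accumulated ferricyanide, so the finite loading sets a ceiling. Vapour supply should not, since peroxide pressure is roughly proportional to concentration over dilute standards.

Could overnight drying matter? I doubt it, because glycerol retains water, the 20 µL of gel rehydrates the film, and every sensor shares that history. It could shift the background, but would hardly flatten only the top of the curve.

I also wonder about MXene, which peroxide oxidises. That could contribute at high doses, but the carbon underneath still conducts, and serious damage should widen the peak separation or make the current fall.

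My likeliest explanation is therefore saturation as the accessible ferrocyanide is used up. I would next cut exposure to about a half and a quarter, expecting the same ceiling at higher concentrations, then add ferrocyanide, expecting a higher ceiling. I would start scans cathodically from open circuit and include MXene-free sensors to check for damage. Then I would calibrate on the rising region, using the shorter exposure for strong samples.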